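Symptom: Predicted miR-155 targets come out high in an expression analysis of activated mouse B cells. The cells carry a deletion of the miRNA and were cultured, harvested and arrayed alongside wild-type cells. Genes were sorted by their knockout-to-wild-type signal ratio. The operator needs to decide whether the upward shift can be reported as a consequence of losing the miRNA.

Likely cause: The targets have been released from repression, as expected.

Diagnosis: Establish what the targets are high relative to. An upward shift is uninformative about miRNA scarcity when the reference is other genes in the same sample, because different genes have different properties, including 3′UTR length and GC content. Here the sorting uses knockout-to-wild-type ratios. The reference for each transcript is that same transcript in cells that retain the miRNA, so the concern does not apply.

Action: Continue with the standard workflow.

1. Retain genes that are reliably detected, and calculate knockout minus wild-type log expression for each.
2. Select those with conserved miR-155 seed matches.
3. Apply a one-sided Wilcoxon rank sum test for larger differences in this set than in the remaining expressed predicted targets.
4. Confirm that random sets and targets of unrelated families do not move similarly.

Report a selective increase as evidence of derepression. The conclusion applies to the set as a whole, since any individual gene could have risen through an indirect effect.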